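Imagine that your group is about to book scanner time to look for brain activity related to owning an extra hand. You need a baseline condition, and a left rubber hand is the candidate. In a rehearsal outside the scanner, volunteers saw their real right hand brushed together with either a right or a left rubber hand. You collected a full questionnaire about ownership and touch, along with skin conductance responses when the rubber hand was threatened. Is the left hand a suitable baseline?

Your baseline must lower ownership, so that is what you test. If you average the questionnaire, you may throw away a good control. People can feel the brush on both hands about as strongly with the left model while owning it less, and those touch ratings dilute the difference. You could lose about half your power.

First, make separate scores for owning the rubber hand, owning two hands, duplicated touch and disowning the real hand. Write down your predictions before looking, including lower ownership and little change in touch.

Second, and this matters most, let ownership decide. Use a side-neutral statement such as "the rubber hand felt like mine", since anyone might deny having two right hands when shown a left one. Take right minus left for each volunteer, and divide the mean difference by its standard error. That is your paired t-test.

Third, calculate the same difference for touch. Subtract it from each person's ownership difference and test the result against zero. One significant result beside one nonsignificant result does not establish a dissociation.

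Fourth, if you want to call the conditions matched for touch, run an equivalence test with bounds chosen beforehand. The evidence for preserved touch is slim, and a small drop remains possible.

Fifth, compare threat responses between conditions as an independent check on ownership. Expect a modest effect that needs around fifty people, so a small rehearsal may be inconclusive.

Sixth, check that people rate simultaneous touch above touch alternating between the hands, and that their real hand still feels like theirs.

Now you can choose. If ownership clearly falls, the left hand works as an ownership control, however high touch remains. Because side is a subtler manipulation than brushing out of step, plan your numbers around it, refining them with your pilot data.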